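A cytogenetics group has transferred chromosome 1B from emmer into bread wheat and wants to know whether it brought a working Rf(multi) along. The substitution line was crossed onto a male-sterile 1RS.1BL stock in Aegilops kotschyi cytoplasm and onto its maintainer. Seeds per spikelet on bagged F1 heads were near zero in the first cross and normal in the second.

Seed set reflects the allele, its dose, the cytoplasm and everything else about the plant. The control changes only cytoplasm, so it cannot separate a defective allele from a functional one failing in this particular F1.

We therefore need to keep allele, dose and cytoplasm fixed while changing the background. Pollinating the F1 with the maintainer and selecting 1B + 1RS.1BL offspring does this. Bagged seed set matching a single-dose restorer, around 2 per spikelet, demonstrates function. Such recovery occurs in wheat, though evidence is slight, so judge the emmer allele only after this test.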